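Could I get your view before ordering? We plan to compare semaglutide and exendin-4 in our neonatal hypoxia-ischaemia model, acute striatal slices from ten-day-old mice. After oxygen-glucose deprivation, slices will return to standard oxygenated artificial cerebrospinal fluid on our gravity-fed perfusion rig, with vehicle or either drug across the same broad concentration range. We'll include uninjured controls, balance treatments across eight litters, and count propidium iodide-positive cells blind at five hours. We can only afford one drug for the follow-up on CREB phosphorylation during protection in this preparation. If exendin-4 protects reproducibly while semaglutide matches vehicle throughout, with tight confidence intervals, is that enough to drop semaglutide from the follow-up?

The follow-up needs a drug that reliably protects these slices on this rig, so the issue is whether any explanation for a semaglutide null would make exendin-4 the wrong purchase.

Chance and bias are unlikely explanations. Treatments are balanced across eight litters, counting is blind, and tight intervals, calculated with litter accounted for, exclude a substantial missed effect. Five hours is too early to capture delayed death, but protection by exendin-4 would show that the assay can detect rescue within that window.

Exposure is a more serious concern. Semaglutide carries a fatty diacid chain designed for albumin binding in the circulation, whereas standard artificial cerebrospinal fluid contains no protein. The absence of albumin raises its free fraction, but also leaves the peptide liable to stick to reservoirs and tubing, and its penetration into a slice may differ from that of exendin-4. A broad concentration range makes complete delivery failure less likely without excluding it. Its long circulating half-life also offers little advantage under continuous perfusion. A flat response could therefore reflect the preparation, however narrow the intervals.

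That ambiguity would matter if the aim were to rank the drugs as treatments for neonatal hypoxia-ischaemia. Here, however, CREB phosphorylation will be measured during protection in the same preparation. Whether semaglutide fails through poor delivery or lack of efficacy, it provides no protection to study under those conditions. Measuring peptide recovery or adding carrier protein might eventually produce a second usable drug, but only one can be bought, and exendin-4 would already meet the need.

The stated result is enough to drop semaglutide and proceed with exendin-4. There is little risk in that choice, provided the null is reported as specific to these perfusion conditions.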